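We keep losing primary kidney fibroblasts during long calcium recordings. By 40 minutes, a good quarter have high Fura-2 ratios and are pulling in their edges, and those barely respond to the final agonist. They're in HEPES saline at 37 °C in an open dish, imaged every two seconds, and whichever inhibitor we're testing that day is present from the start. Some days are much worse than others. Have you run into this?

This pattern is typical of cumulative stress on the stage, and my first suspect is evaporation. An open dish at 37 °C can become appreciably hypertonic in 40 minutes, and changes in volume, airflow and humidity would explain the bad days. Weigh a dish before and after a mock run, or measure the osmolality. A change above about 5% needs fixing. Use a lid and a larger volume, or perfuse warmed saline at around 1 ml/min. Avoid an oil overlay, which can absorb lipophilic inhibitors.

Next is UV damage, since you're delivering 1,200 exposure pairs. Image every 10 to 15 seconds while waiting and return to two seconds for the agonist. Bin the camera, reduce the intensity and shutter between frames. Keep loading light too, around 1 to 2 µM Fura-2 AM for 30 minutes.

Third is the inhibitor or its solvent. Sort your existing runs by compound and see whether the bad days follow one drug or also affect vehicle controls. If they follow a drug, lower its concentration or add it only for the preincubation it needs. Keep DMSO matched and at or below 0.1%.

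The quickest check is to move to an unilluminated field at the end of your next run. Healthy cells there implicate the light, possibly acting together with the drug. If the whole dish looks bad, leave three loaded dishes warm and dark for 40 minutes: open with vehicle, covered with vehicle, and covered with inhibitor. That separates evaporation from drug toxicity.

If even the covered vehicle dish suffers, measure the actual bath temperature and check that the saline contains 5 to 10 mM glucose and is pH 7.4 at 37 °C. The fallback is to preincubate off the stage and record only the last ten minutes, or work at 30 to 32 °C.

Set a baseline ratio cutoff in advance and report exclusions by condition, because dying cells can make an inhibitor look effective.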